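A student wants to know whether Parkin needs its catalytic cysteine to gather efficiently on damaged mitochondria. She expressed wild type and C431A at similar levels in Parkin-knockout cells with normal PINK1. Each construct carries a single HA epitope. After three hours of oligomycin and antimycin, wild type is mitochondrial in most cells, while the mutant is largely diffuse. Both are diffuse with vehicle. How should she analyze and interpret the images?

Start from what makes the signal. Mitochondrial Parkin is roughly the number of occupied phospho-ubiquitin sites multiplied by the number of Parkin molecules held at each.

PINK1 initially creates few sites. Active Parkin increases the first factor by depositing more ubiquitin for phosphorylation. C431A cannot, so it should stay largely diffuse unless something else raises its binding.

A self-associating tag can do that. Dimeric GST or oligomeric Ash brings the dead enzyme to mitochondria, probably by increasing the second factor and adding avidity. That is useful for trapping E2 partners in foci, but misleading in a test of catalysis.

Her constructs carry a single HA epitope, which does not self-associate. The second factor is therefore about one for both proteins, and the ordinary comparison is valid.

She should score the fraction of expressing cells with mitochondrial Parkin, counting over 100 cells per condition in each of three experiments, and compare mutant with wild type alongside vehicle. No retagging is needed. Her pattern supports the conclusion that efficient recruitment requires catalysis under these conditions.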